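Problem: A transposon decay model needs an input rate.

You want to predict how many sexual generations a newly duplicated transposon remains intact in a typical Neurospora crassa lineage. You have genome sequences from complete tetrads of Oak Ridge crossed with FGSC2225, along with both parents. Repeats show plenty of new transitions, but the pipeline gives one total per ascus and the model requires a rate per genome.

Solution: Split the mutations by parent using flanking polymorphisms. FGSC2225 (Mauriceville) is largely deficient in repeat-induced point mutation (RIP), and its partner does not restore the activity. Nearly all those transitions will be on Oak Ridge chromosomes, so halving the total would roughly double the predicted lifetime.

Check each parent's rid sequence and look for clustered C-to-T or G-to-A changes in its repeats. For the model, divide the proficient parent's detection-corrected count in repeats by the number of asci. Report Mauriceville separately. Proficient strains vary, so add crosses before generalizing, and build any test duplication in a proficient strain.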